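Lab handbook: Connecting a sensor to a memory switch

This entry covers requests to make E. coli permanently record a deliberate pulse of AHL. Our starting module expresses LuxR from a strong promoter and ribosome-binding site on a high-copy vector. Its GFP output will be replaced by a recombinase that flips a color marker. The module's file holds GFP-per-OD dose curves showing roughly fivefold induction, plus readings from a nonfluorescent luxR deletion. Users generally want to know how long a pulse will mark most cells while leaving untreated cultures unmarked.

1. Fix the off state before timing pulses. Recombination accumulates, so no pulse length can compensate for cells flipping beforehand. The dark deletion shows that the background requires LuxR, which in large excess can activate without AHL.

2. Give luxR the very weak site BBa_B0033, nominally 1% of BBa_B0034, and also build a weaker variant. This is the decisive change. It can remove most leak while increasing induced expression, whereas weakening output translation lowers both together.

3. Repeat the GFP titrations beside the original, with reporter translation unchanged. Support for this approach comes from BjaR, so LuxR needs its own check. Compare baselines and plateaus separately, and verify that baselines exceed autofluorescence before trusting ratios.

4. Allow for more AHL, because the half-maximal concentration, EC50, will probably rise. Use at least EC50 × 19^(1/h), where h is the Hill coefficient, to reach 95% of the response.

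5. Install the recombinase in the variant with the best on/off ratio at that dose. Now test pulse lengths, including untreated cultures to reveal residual flipping.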